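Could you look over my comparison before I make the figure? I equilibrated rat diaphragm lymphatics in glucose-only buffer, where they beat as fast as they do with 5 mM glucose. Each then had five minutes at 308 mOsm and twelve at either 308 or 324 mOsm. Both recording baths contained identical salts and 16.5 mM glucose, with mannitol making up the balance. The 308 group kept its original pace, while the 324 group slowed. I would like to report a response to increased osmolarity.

Go ahead with that reading. It would be doubtful if you had raised osmolarity with sorbitol, which slows these vessels in its own right. Your baths used mannitol, and seventeen minutes of total exposure fits within the roughly twenty for which it preserves control frequency in this tissue. Your glucose comparison and steady controls support that.

Divide each minute's frequency by the specimen's baseline, plot both groups against time, and report their late difference with a confidence interval. Give the bath compositions in the legend. Nothing here calls for repeating the experiment.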